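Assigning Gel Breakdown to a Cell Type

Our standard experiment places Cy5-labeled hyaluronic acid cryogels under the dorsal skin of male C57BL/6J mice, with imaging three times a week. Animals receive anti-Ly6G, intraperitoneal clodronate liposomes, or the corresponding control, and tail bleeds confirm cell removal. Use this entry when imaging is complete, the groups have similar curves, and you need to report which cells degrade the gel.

Cell removal was confirmed only in blood, whereas degradation happens inside the gel. A trickle of working neutrophils may sustain it, so similar curves rule out no lineage. Steps 3 and 4 carry the most weight.

1. Express each gel's fluorescence as a fraction of its early baseline. Note the time to half signal and any opening plateau, because delayed onset and slower breakdown can give the same half-life.

2. Count explant cells on day 1 and near the control half-life. Include intracellular Ly6G staining, since the depleting antibody can mask surface Ly6G. Divide treated by control counts, and regard any remainder as potentially sufficient. Do this for macrophages too, because clodronate can clear most blood monocytes while sparing implant macrophages.

3. Implant gp91phox-deficient males and wild-type males of the same background. Recruited phagocytes in the mutants cannot mount an oxidative burst, which reveals a dependence that reducing cell numbers can miss. Keep imaging for weeks after control gels disappear.

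4. Implant mice after irradiation and stem cell transplantation. Collect gels during the plateau and just as signal declines, to see which cells arrive when breakdown starts. Allow for a plateau of a few weeks.

5. Run oxidized alginate in both irradiated and healthy mice. Its hydrolysis should proceed equally in each, so a difference warns of a general host effect.

6. Match the claim to the tests. With depletion alone, report little change in degradation and an unresolved neutrophil role, without invoking compensation. If step 3 blocks breakdown and step 4 links its onset to returning neutrophils, report support for a key role of functional neutrophils.

These expectations rest on small groups, one material, and one site. Both manipulations also affect other lineages, so a neutrophil-specific claim needs restricted deletion or rescue with normal neutrophils. Choose other functional tests for gels degraded mainly by water or enzymes.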